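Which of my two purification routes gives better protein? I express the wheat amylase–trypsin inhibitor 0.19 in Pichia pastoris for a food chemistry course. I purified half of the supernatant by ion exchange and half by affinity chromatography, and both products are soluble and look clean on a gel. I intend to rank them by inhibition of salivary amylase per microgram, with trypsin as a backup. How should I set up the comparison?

Establish that fresh material inhibits anything before you rank it. Soluble 0.19, CM1 and CM3 from Pichia can lack both amylase and trypsin inhibition, so both routes could score zero. That alone would not prove misfolding, and insect amylase is no assured remedy.

CM3 from human cells can lack both activities too, yet inhibit α-glucosidase, its best-supported readout. The evidence is slim and concerns a different subunit and host, so treat that enzyme as a candidate for yours.

Exchange both products into the same phosphate buffer and pilot a dilution series against your intended enzymes and yeast α-glucosidase. For the latter, preincubate for 10–15 minutes at 37 °C and pH 6.8, add p-nitrophenyl-α-D-glucopyranoside at or below Km, and follow 405 nm. Calculate inhibition as 1 − (sample rate / buffer rate), using blank-corrected slopes. Require dose dependence, inhibition by acarbose and none from a mock purification.

If a target validates, the route with the lower IC50 gives the more potent protein. Otherwise, try another α-glucosidase source, and compare yield, purity and circular dichroism spectra without claiming an activity ranking.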